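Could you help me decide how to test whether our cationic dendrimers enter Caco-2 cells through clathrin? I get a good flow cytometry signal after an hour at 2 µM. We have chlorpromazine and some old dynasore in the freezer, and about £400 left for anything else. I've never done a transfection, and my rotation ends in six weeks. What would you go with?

I'd use your inhibitors plus colocalisation, since Caco-2 cells are awkward for a first transfection.

1. Buy fluorescent transferrin as your clathrin control, and fresh dynasore if the old stock fails to block it.
2. Pretreat subconfluent cells for 30 minutes with 10 µg/ml chlorpromazine or 80 µM dynasore, serum-free, keeping the drugs on during uptake. Include vehicle controls.
3. Wash with heparin and run a 4°C control, because cationic dendrimers stick to surfaces.
4. Add a viability dye throughout, as drug and dendrimer together may damage membranes even if each is tolerated alone. Leakage could mask inhibition, so if the combination gives more dye-positive cells, retest with less dendrimer.
5. Image dendrimer with transferrin at 5 to 10 minutes.

Inhibition by both drugs across three repeats, plus overlap, supports clathrin involvement, though neither drug is specific. For firmer evidence, try clathrin heavy chain siRNA if a colleague already has it working.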